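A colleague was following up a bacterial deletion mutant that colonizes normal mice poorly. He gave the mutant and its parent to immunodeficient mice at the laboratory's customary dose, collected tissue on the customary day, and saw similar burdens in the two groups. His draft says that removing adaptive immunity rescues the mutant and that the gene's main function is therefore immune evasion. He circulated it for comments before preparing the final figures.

Similar burdens can arise in two ways. The host may have lost the very response that held the mutant back. Alternatively, the dose may be so ample for a permissive host that a mutant with an unrelated handicap catches up anyway. His experiment cannot distinguish these, and for now the draft should say only that no difference was detected at this dose.

The essential addition is to test both strains in immunodeficient mice at the customary dose and at least one dose tenfold lower. That modest reduction can turn apparent equality into a gap of tenfold or more. Support for the effect is narrow, and a ceiling on burden is only its probable cause, but this pilot will show whether it applies to his system.

He should look for a dose that distinguishes the strains while the parent still infects consistently, well clear of the assay's limit. He should then repeat the comparison with roughly ten fresh animals per group, including a complemented mutant. The paper should show every dose, and give the range tried if none distinguishes them.

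Any claim about how much immunity contributes requires both kinds of mice at shared doses. Within each host, he should take mean log10 parent burden minus mean log10 mutant burden, then test the strain-by-host interaction for each dose. An undetectable mutant makes that difference a lower bound.

He should also sample the inoculation site in normal mice before adaptive responses arise, and collect serum later. An early shortfall points to another cause, and absent antibodies suggest that the infection never took hold.

His interpretation becomes credible if equality holds near the parent's infectious threshold and the normal-mouse defect appears as adaptive responses develop. If a lower dose uncovers a defect, the gene has a function independent of those responses, whether or not it also helps evade them.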